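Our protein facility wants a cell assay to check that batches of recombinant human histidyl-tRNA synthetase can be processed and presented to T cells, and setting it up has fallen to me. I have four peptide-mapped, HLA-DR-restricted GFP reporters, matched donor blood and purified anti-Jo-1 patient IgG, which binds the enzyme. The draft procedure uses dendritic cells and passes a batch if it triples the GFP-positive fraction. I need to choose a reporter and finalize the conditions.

Before anything else, I must put HLA-DR blocking antibody and its isotype, each at 10 µg/mL, on cells that have received no enzyme. Dendritic cells need this synthetase to make proteins and may display peptides from their own supply. A sound reporter could then be too bright at baseline to triple, and I would reject it or a good batch. I cannot predict how likely that is, so I will measure it.

Next, I will run monocytes and blood mononuclear cells from that donor alongside. They should be less sensitive, but they may preserve the dependence on added enzyme that a batch test needs.

For loading, I will mix enzyme with high-titer patient IgG for an hour, starting at final concentrations of 2 and 20 µg/mL and holding that ratio through dilutions. Dendritic cells get these complexes during overnight LPS maturation. Then 50,000 reporters spend a night with 50,000 dendritic cells, 50,000 monocytes or 300,000 mononuclear cells. Loaded wells get the antibody pair too. I also need reporter alone, free enzyme, patient IgG alone, enzyme with healthy IgG, cognate peptide and an irrelevant TCR.

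Each pairing gives me two differences in percent GFP-positive cells: loaded minus unloaded, and isotype minus blockade on unloaded cells. Replicate scatter and the irrelevant TCR will set my cutoffs.

I want a pairing with a clear, blockable gain on loading. If a reporter has a bright, blockable baseline, I will keep it and assess it on the quieter cells. If it glows alone, I will suspect tonic activity. If it answers only to peptide, I will blame processing only when its baseline is low and the complexes work for another reporter.

Alloreactivity or cross-reactivity could also give a blockable baseline. I will not report endogenous presentation without a knockdown and more donors sharing only the restricting allele.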